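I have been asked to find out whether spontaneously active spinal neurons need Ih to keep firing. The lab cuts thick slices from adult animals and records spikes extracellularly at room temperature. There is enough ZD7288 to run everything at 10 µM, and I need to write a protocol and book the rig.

Continued firing will only tell me something if the current is actually gone, so my first question is how long that takes. The familiar 10–20 minutes comes from thinner, warmer tissue. Mine could need 70–90 minutes, probably in part because the drug reaches deep cells slowly. If I stop early, I will call half-blocked neurons resistant. Nor can I trust a steady rate, since cells can fire through partial block.

I'll book enough time for 10 minutes of baseline, 30 of synaptic blockers, and 90 with ZD7288 added. I'll compare the last five minutes with the five just before ZD7288, counting 20% of control or less as inhibited. Vehicle runs must last equally long.

The evidence for that duration is slim, so I should clamp a few cells at my own depth, temperature and flow. I'll step from −60 to −130 mV for 1.5 seconds, take steady-state minus instantaneous current, and follow 1 − I(t)/I(baseline). Its plateau near full block will set my exposure.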